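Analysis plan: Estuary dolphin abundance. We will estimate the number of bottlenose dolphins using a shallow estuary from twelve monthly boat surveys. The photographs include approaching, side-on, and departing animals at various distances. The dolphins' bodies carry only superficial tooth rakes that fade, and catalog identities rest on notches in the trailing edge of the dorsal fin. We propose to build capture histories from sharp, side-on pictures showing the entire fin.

A side-on requirement can lose evidence when animals are recognized by depressed body scars, such as healed cookiecutter bites, whose relief may show better at a slant. Here the only lasting marks are notches in an outline. Turning the fin foreshortens that outline, so we will apply the conventional screen as proposed.

Each photograph will receive four scores, with lower values indicating better quality. Focus will score 1, 4, or 9; contrast 1, 3, or 9; angle 1, 2, or 9; and fin visibility 1 or 8. We will accept totals of 4–6 (excellent) and 7–9 (good). An oblique view totals at least 12 and an obstructed fin at least 11, so both will be excluded.

The same threshold will apply in every survey, regardless of how heavily notched a fin is. Two examiners must agree on each match, supported by at least one conspicuous feature. We will fit capture-recapture models to the distinctive animals, then divide the estimate by the proportion of dolphins that are distinctive in acceptable photographs.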